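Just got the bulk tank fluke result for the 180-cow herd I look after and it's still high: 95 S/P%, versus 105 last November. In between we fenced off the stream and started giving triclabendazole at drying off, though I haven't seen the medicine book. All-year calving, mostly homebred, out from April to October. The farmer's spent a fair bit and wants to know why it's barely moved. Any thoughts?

My best bet is that it's too early for the tank to show much. Antibodies persist for months after successful treatment, and with all-year calving it takes a full year to dose everyone. Fencing won't clear the cows still waiting, as flukes picked up even as heifers can probably keep many untreated cows positive for years. Cows treated during the grazing season can also be reinfected straight away, as triclabendazole has no lasting action. I'd regard 105 and 95 as essentially the same result, but that doesn't mean the money was wasted.

There are three other things to check, in this order:

- Treatment may be patchy. Check the medicine book against drying-off dates and realistic cow weights. Heifers miss a drying-off programme altogether, so they may be joining the tank infected and need their own dose well before calving.
- Cows may still be picking up fluke elsewhere. Mud snails favour wet flushes, ditches and poached ground around troughs more than running water, so walk the grazing, including the dry cow and heifer fields, and fence, drain or avoid those spots from late summer.
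- Triclabendazole may be failing, especially if sheep share the ground. If so, switch to an adulticide such as oxyclozanide or albendazole 10 to 12 weeks after housing, checking the local licence and milk withdrawal.

After the medicine book, the quickest way to sort this out is coproantigen testing or egg counts on 10 to 15 cows at drying off, retesting the positives three weeks after a weighed dose. Mostly negative results beforehand suggest lingering antibody, positives that clear mean live flukes but a working drug, and persistent positives suggest drug failure. Both tests miss young flukes, so negatives are most convincing from January. Live flukes may predate the fence, so before blaming the cows' fields, check whether seronegative cows seroconvert there. Serology at turnout and housing on ten homebred heifers, including second-season grazers, will do the same for their fields.

I'd tell the farmer to allow two or three seasons, and follow the tank quarterly with the same laboratory, since one wet summer can hide real progress.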